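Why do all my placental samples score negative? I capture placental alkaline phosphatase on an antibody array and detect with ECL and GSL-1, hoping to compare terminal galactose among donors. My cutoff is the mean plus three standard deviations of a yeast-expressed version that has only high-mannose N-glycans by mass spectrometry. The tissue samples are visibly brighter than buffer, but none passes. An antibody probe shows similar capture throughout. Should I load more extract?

**Accepted answer:** Look at the raw yeast signal first. ECL and GSL-1, like EEL, can bind a glycoform showing only high-mannose glycans, and those two can respond more strongly to it than to galactosylated protein. Your cutoff may be burying positives. This is thinly documented and varies between labs, so check whether your yeast wells stand well above buffer-only spots. If so, drop them as the negative. Extra extract will not repair the cutoff, and saturation can even lower signal.

Instead, treat placental aliquots with β1-4-galactosidase for ECL, or α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Run mock digests, verify removal separately and confirm that capture is unchanged. Recalculate the mean plus three standard deviations from replicate digested wells, investigating any that remain well above buffer. On the rising part of a dilution series, count a donor as positive only if the signal beats that cutoff and falls after digestion.

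Add microvirin or ConA too. A sample that binds them could look galactosylated without being so, and only galactosidase sensitivity or mass spectrometry should settle the assignment.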